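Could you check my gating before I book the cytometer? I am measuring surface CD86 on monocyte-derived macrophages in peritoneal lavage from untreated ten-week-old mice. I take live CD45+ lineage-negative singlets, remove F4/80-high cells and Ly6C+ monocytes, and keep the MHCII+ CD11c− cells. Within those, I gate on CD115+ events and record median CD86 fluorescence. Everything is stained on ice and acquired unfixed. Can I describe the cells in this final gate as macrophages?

The usual approach calls CD115+ cells macrophages, and it fails when the gate includes CD11c+ cells. In the resting peritoneum, F4/80-low MHCII+ cells carrying both markers are a mixture of macrophages and apparent dendritic cells, which takes intracellular RELMα staining to separate. Your gate keeps only CD11c− cells, so that mixture is already excluded. The CD115+ CD11c− population depends on CCR2 for replenishment and counts as monocyte-derived macrophages whatever its RELMα level. Go ahead with your unfixed surface stain, and report CD86 for the CD11c− macrophages as planned.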